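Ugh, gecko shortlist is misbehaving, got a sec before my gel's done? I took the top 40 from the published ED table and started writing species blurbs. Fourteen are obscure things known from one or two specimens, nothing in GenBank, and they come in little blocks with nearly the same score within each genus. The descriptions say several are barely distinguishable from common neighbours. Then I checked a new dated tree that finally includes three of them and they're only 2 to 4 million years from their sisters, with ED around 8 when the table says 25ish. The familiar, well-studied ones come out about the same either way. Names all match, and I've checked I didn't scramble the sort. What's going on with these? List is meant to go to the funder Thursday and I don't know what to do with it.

Those fourteen scores are almost certainly imputed. Species without DNA often get scores estimated from their relatives, so congeners get nearly identical values, which can be far too high for recent splits in an old genus. Your three newly sequenced species fit that, and the stable familiar ones argue against a general dating difference. Imputation can also run low, and the bias varies by method and clade, so check the rest individually.

For Thursday, I'd do this:

1. Check the source's methods or supplement for which scores were imputed, and how. Wide score ranges across trees are another giveaway.
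2. Drop the three from the main list, since about 8 is now their best estimate.
3. Move the other eleven to a separate list headed "distinctiveness uncertain, sequencing needed". Don't assign them 8 too, because some could be truly old, and looking like a neighbour is weak evidence in geckos.
4. Refill from rank 41 down with species placed using DNA, and check the remaining 26 the same way before writing more blurbs. Admit any imputed species, even a low scorer, whose independently dated split from its closest living relative is older than your cutoff ED.
5. Tell the funder: "We ranked species with evidence for their placement and list separately those whose scores rest on taxonomy alone."

If the list has to remain the published top 40, flag all fourteen as provisional, give the three revised values and cut any "ancient lineage" wording. The eleven could also make a good small funding request for surveys and museum sequencing.

After Thursday, add missing species to the new tree within their genera and rerank by median ED across many completed trees.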